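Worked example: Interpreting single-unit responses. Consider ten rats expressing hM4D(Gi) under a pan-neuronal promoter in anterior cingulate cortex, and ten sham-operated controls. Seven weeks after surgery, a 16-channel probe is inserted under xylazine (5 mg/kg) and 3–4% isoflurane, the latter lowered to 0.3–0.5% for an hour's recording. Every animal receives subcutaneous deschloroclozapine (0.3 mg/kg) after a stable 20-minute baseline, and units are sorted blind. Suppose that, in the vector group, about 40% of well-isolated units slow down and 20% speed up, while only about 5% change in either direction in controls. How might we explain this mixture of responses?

A pan-neuronal promoter puts hM4D(Gi) into both pyramidal cells and inhibitory interneurons, where it reduces excitability and transmitter release. Each unit's response therefore reflects its own inhibition plus changes in its inputs, and expression will vary between cells.

Could the anesthetic create this mixture? Isoflurane enhances GABA-A signaling, and lightening anesthesia or waning xylazine could move firing in either direction. To explain your result, however, that would have to change about 60% of units, whereas only about 5% change in controls given the same anesthetics and ligand. That comparison also argues against off-target deschloroclozapine effects. Isoflurane could still modify the response to hM4D(Gi), but at 0.3–0.5%, after a stable baseline, it is more likely to adjust the proportions than to create the pattern.

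The likeliest explanation is inhibition combined with local disinhibition. The 40% that slow are directly inhibited or lose excitation from inhibited neighbors. The 20% that speed up are released from suppressed interneurons, probably while expressing little receptor themselves. The remainder are weakly affected or have balanced changes. Firing rates alone cannot assign a mechanism to an individual unit, and the exact percentages apply to this anesthetic state, but the mixture is what you would expect from inhibiting an interconnected cortical population.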